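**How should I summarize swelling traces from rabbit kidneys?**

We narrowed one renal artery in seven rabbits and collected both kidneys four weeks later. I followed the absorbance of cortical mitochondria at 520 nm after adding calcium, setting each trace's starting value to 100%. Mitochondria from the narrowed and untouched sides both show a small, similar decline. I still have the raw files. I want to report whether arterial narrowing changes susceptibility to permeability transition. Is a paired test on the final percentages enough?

**Best answer**

That test tells you whether the sides differ. To learn what narrowing did, you need sham-operated rabbits.

The untouched kidney takes on extra work and shares the animal's hormones and injury signals. Any change common to both sides drops out:

Narrowed − untouched = (narrowed − sham) − (untouched − sham).

In mice, 14 days of obstructing one ureter can substantially impair mitochondria in the opposite kidney. That evidence is narrow and does not establish what happens in your model, but your matching traces could represent two affected kidneys. Here is how to find out.

1. Run a new cohort with concurrent shams that undergo the same surgery without narrowing. Collect everything at four weeks. This step matters most, and shams added alone later would confound surgery with batch.
2. Prepare sham, untouched and narrowed kidneys together, and assay them at equal protein concentration.
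3. Report absolute absorbance beside the calcium response, (initial − final)/initial. Setting every start to 100% erases baseline differences, and already swollen mitochondria may have little response left.
4. Run EGTA and cyclosporin A controls to check for permeability transition. Buffer can contain contaminating calcium, and purity also affects scattering. Compare recovery too, although equal yields do not prove health.
5. Measure respiration on pyruvate plus malate and on succinate plus rotenone. A normal result on one does not clear the other.
6. Calculate all three contrasts in the equation with confidence intervals, pairing kidneys from the same rabbit. Decide beforehand what difference would matter, and accept the untouched side as normal only for endpoints where its interval against sham excludes that difference.

Reopen your raw files now, but remember that they contain no healthy baseline. If the paired analysis detects nothing, say so and explain that an absent effect and an effect on both kidneys remain equally compatible with the design.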